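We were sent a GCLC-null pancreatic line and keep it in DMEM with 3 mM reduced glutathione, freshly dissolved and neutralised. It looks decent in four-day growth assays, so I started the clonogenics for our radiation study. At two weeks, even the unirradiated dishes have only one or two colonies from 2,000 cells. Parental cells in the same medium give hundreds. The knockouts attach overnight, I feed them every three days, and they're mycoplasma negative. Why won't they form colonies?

My best bet is that glutathione alone isn't enough. It can carry GCLC-null pancreatic cells through four days of growth yet support almost no colonies. Add 100 µM β-mercaptoethanol (55 mM stock diluted 1:550) to your fresh 3 mM glutathione, both in routine culture and from plating, renewing every two to three days. This may not hold for every line, so check it first.

Plate 2,000 cells per 60 mm dish in that combination and each of these, alongside your current medium and a dense control:

- Add 20 µM Q-VD-OPh or 1 µM ferrostatin-1, renewed every two days. These knockouts tend to die by apoptosis, so ferrostatin is unlikely to suffice.
- Add catalase at about 100 U/mL. Rescue implicates peroxide from oxidising glutathione, and 1 mM pyruvate is a cheap fix if your DMEM lacks it.
- Replace the glutathione medium daily, in case it runs out between feeds. Don't count on the ethyl ester, which may not restore intracellular glutathione.
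- Use 50% filtered parental conditioned medium, freshly supplemented, to test for missing secreted support.

Look on days three to five for vanishing cells, but judge by colonies at days 10 and 17. Expect fewer, smaller colonies than parental even with rescue. If nothing works, try lethally irradiated parental feeders with a feeder-only control, or 3 to 5% oxygen.

Establish a usable plating efficiency, ideally above 10%, before irradiating again. Mercaptoethanol, glutathione, death inhibitors and oxygen can all alter radiation survival, so treat both lines identically and normalise each to its own unirradiated control.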